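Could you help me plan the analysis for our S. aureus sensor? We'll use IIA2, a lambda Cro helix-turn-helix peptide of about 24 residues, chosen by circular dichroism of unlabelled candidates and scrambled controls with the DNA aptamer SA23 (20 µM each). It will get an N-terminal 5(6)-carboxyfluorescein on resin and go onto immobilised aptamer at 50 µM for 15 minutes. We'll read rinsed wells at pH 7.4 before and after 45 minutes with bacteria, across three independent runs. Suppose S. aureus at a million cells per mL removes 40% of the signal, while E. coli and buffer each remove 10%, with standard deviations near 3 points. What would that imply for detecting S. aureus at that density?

I'd start with what the comparison isolates. Rinsing, bleaching and spontaneous peptide release all occur in the buffer wells, which lose 10%. E. coli adds nothing to that, whereas S. aureus removes another 30 points. Fluorescein is pH-sensitive, but reading rinsed wells at pH 7.4 makes bacterial acidification an unlikely explanation.

I do wonder about choosing the peptide unlabelled, since carboxyfluorescein adds bulk and negative charge that could weaken DNA binding. To undermine this result, though, it would have to leave the peptide barely retained or stuck mainly to the surface. A signal that largely survives buffer and E. coli yet falls with the aptamer's target argues against serious trouble.

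I also consider whether S. aureus nuclease or proteases could release the label. At this modest density over 45 minutes, I'd expect little contribution from washed cells, though carried-over culture medium could contribute more. That would change the mechanism assigned to the signal, but the response to the S. aureus sample would remain real.

For analysis, I'd calculate each well's background-corrected fractional loss, average within runs, and compare conditions using the three runs as replicates. The 30-point difference is about ten standard deviations, with a standard error of roughly 2.5 points. I'd conclude that the sensor clearly detects S. aureus at a million cells per mL and distinguishes it from E. coli under these conditions. A provisional cutoff near 25% loss would separate them comfortably. The detection limit and performance with other species or real samples would need their own measurements.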